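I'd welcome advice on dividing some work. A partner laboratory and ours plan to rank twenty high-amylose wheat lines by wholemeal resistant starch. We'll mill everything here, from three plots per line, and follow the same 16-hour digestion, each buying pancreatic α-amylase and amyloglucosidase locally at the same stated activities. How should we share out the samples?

You would be pooling results from separately sourced proteins, matched on a single number. That leaves their other properties uncontrolled. Two lactoferrins can bind iron alike yet differ greatly against yeast, probably because one contains potent fragments. In your case, whichever laboratory's amylase digests flour less completely would seem to hold the better lines.

Wheat wholemeal can read twice as high purely through the α-amylase lot, while kit controls and purified starch give no warning. Buy one lot and divide it, give each laboratory complete sets of lines, and run shared normal and high-amylose reference wholemeals every time. Since the shift depends on the flour, even ratios within that lot may not hold. Retest your leading lines together with a second lot, and claim only the advantages that survive.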